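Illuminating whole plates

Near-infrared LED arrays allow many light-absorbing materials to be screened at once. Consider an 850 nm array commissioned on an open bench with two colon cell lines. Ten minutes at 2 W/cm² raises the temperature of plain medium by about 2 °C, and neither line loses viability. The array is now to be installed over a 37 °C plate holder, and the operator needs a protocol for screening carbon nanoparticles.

The exposure must be established afresh at 37 °C, where the tolerated irradiance may be lower by a factor of three to five. The operator should plan for considerable cell loss at 2 W/cm² and a working value nearer 0.4–0.7 W/cm².

Adding the bench rise to the new baseline gives 39 °C and a trivial thermal dose, but this can be false reassurance. The cell layer may be hotter than the liquid being sampled. Damage begins around 41–45 °C, so a margin of roughly 20 °C has shrunk to a few degrees.

1. Assemble the final system, fixing the plate type, medium volume, holder and exposure time. Equilibrate particle-free cells of each line to 37 °C.
2. Begin at a tenth of the bench value, testing 0, 0.2, 0.4, 0.6, 0.8 and 1 W/cm². The low settings matter most, because a series starting at one third may miss the safe range entirely.
3. Measure metabolic activity after 24 hours. Calculate viability as (exposed − blank)/(unexposed − blank), using shielded wells kept warm for the same time.
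4. Count cells and apply a death stain. Exposure can reduce cell numbers without leaving visibly dead cells.
5. Select an irradiance below the first fall in the more sensitive line. Require, for example, 90% viability across three experiments, since a nonsignificant loss can still be large.
6. Determine a nontoxic concentration of each material separately. Load the cells and wash off unbound particles.
7. Compare untreated, light-only, particle-only and combined wells. Only the last should lose viability. Record starting temperature and irradiance, which is power divided by illuminated area.

The gentler exposure can remain effective because loaded cells also begin closer to damaging temperatures.

The numerical guidance comes from limited laser work, and the mechanism is unconfirmed. It indicates where to search, while the titration supplies the threshold for this array. Neither establishes a safe exposure for tissue.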